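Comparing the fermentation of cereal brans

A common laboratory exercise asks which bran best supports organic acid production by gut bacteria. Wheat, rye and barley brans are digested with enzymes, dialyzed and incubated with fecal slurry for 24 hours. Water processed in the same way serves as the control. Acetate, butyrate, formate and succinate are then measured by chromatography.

The acid in a finished culture includes whatever remains of the acid it began with. Even extensive dialysis can leave acids in a bran digest, and the water control has no share of these. Subtracting its endpoint therefore credits the bacteria with acid supplied by the bran.

Withdraw a sample from every vessel as soon as it is inoculated, spin out the solids and freeze the liquid. For each acid, calculate ΔC = C(t) − C(0) within each vessel. The effect of a bran is ΔC(bran) − ΔC(control). Report it with the starting concentrations and the uncertainty across replicates.

Suppose a culture ends with 6 mM formate while the control stays at 1 mM. The apparent gain is 5 mM, but if the culture began at 8 mM, it actually lost 2 mM.

Even corrected values represent production minus consumption, so include intermediate samples to catch early peaks. Evidence on the extent of carryover is limited and supports no standard correction. Each bran needs its own measured baseline.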